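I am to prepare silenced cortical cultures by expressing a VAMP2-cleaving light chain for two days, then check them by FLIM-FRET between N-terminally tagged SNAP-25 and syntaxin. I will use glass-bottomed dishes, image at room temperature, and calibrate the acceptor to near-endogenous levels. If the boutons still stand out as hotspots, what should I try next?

Excess acceptor is the usual suspect, but the calibration deals with it.

My check watches one ingredient of a process and not its outcome, and such readouts can look fine when the outcome has failed. A little additive can flatten the light-scattering trace of a thawed protein although nearly all of it has already precipitated. Here, proximity could suggest surviving release, and I would waste cultures raising the dose against a signal that doesn't need VAMP2.

In fact, SNAP-25 and syntaxin stay about 12% bound in silenced boutons, probably as binary complexes promoted by the active zone. What disappears is the post-fusion cis pool, and with it the shaft signal. So I will next immunostain for VAMP2 loss and measure adjacent shafts. If VAMP2 is gone, shafts are near background and boutons roughly match the untreated bouton-minus-shaft difference, I will keep the dose unchanged.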